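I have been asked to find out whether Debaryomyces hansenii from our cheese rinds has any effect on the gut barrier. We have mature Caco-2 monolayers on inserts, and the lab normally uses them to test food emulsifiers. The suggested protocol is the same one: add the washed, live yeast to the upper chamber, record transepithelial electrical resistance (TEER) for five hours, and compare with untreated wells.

Unlike emulsifiers, yeast settle on the cells and may add resistance themselves. Whatever the cause, they tend to raise TEER for about six hours, even while junctions open, so a rise would prove neither benefit nor harmlessness. Few species have been examined, so I'll check ours with a tracer.

I'll add 1 mg/mL Lucifer Yellow apically with the yeast and read basal fluorescence at zero and hourly for at least seven hours. A gain reliably above the control's means leakage, and one below supports tightening. I'll keep TEER for yeast-free conditions.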